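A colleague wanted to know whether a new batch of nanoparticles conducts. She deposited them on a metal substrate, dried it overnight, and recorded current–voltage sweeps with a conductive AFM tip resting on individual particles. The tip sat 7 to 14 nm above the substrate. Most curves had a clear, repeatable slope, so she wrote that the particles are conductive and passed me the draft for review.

Leakage between tip and substrate can mimic particle conduction at heights up to about 20 nm, although tunnelling reaches only a nanometre or two. All her points lie in that range, and neither drying nor repeatability excludes the artefact. Some labs find a far lower limit, so she needs to measure her own.

I recommended preparing vaterite and gold particles as insulating and conducting references, covering her heights and beyond. She should dry them alike and measure in a dry atmosphere with the same substrate, tip type and settings. Each sweep needs a height, h = z(tip in contact) − z(substrate), and a slope near zero bias, G = dI/dV.

On a plot of G against h, her cutoff is the height above which vaterite falls to the noise while gold stays high. Only sample points above it count. If none qualify, she should try thicker, continuous pieces.

For now, the draft should say that current was observed but could not be distinguished from tip–substrate leakage. That establishes neither conduction nor insulation.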